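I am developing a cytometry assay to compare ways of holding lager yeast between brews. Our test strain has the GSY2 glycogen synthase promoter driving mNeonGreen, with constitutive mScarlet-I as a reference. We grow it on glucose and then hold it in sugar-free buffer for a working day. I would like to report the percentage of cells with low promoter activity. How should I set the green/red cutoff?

Change the readout before choosing a cutoff. Without glucose, a fraction of yeast cells can become acidic enough to dim mNeonGreen while mScarlet-I remains bright, even though their usual pKa listings are close. Your cutoff could count those cells as low expressers. Make GSY2-driven mScarlet-I the only red protein, confirm that it responds to a known stimulus, and calculate red height / forward-scatter height for single, unbudded cells. Evidence for lager strains is thin, so hold constitutive controls in the same buffer. Look for splitting in green, and confirm that red scales with scatter and gives one normalized peak.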